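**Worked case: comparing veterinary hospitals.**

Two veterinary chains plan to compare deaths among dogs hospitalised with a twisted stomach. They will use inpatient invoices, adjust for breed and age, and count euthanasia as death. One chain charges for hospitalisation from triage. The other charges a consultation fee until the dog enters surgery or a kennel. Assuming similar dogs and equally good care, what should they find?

Entry into this dataset depends on lasting long enough to reach a particular stage. When retention is tied to the outcome, the retained group misrepresents the whole. In cell migration assays, cells that cross a membrane and then detach escape the count, so weaker attachment can be mistaken for less movement.

At the second chain, dogs that die during initial stabilisation drop out in a comparable way, leaving only a consultation invoice. That chain will probably show lower mortality and receive undeserved credit. The effect is established for human heart attack records, while its size in dogs has to be found from the invoices.

The charging rule determines which early deaths are visible, so a shared diagnosis is insufficient. Search the second chain's consultations for dogs with this primary diagnosis that died or were euthanised before admission. Add each to both the death count and the case count, then recalculate. If consultations lack outcomes, exclude every stay beginning and ending on the same date at both chains, survivors as well as deaths. Report the original and aligned comparisons together, noting that exclusion understates overall mortality.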